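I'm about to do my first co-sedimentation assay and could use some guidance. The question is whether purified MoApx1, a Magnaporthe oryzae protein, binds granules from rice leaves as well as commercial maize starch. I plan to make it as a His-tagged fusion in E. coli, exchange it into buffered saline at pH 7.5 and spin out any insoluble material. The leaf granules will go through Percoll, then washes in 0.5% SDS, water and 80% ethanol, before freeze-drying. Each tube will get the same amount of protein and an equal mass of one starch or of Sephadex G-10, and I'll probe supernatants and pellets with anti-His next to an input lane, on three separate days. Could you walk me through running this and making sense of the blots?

Granules sediment easily and carry bound protein with them. Precipitated or trapped protein can also reach the pellet, but your pre-spin and Sephadex control cover that.

Equilibrate each solid in buffer, then rotate roughly 5 mg with 5 µg protein in 200 µl for 30–60 minutes at 4°C. Spin briefly, save the supernatant and wash three times. Elute pellets in SDS sample buffer, removing the granules before boiling so they don't gel. Load equivalent fractions of input, supernatant and pellet, and quantify unsaturated bands.

If both starches repeatedly give stronger pellet bands and weaker supernatant bands than Sephadex, MoApx1 binds both leaf granules and maize starch.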